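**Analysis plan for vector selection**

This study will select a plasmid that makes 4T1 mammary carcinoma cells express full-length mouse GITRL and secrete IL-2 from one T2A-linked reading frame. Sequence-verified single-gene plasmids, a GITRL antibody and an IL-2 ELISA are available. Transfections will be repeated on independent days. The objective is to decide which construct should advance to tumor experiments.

The default candidate will be GITRL, T2A, IL-2. GITRL will retain its signal anchor, with no added signal peptide and no stop codon, and IL-2 will retain its signal peptide. We accept the remnant on GITRL because a type II ligand placed downstream of a secreted protein may barely reach the surface. Support for this comes from just one other protein pair, so the reverse order will also be evaluated.

The primary endpoint will be the percentage of live, unpermeabilized cells staining for GITRL at 48 hours, gated against empty-vector controls. Supernatant IL-2 will be measured from the same wells. Each value will be divided by that of the same day's two-plasmid reference, matched for total DNA mass.

Loss of either product will exclude a construct. Normal IL-2 will never suffice for acceptance, since it can conceal near-total failure of display.

Qualifying constructs will undergo splenocyte co-culture. Low IFNγ will prompt an immunoblot for uncleaved product, but will not itself cause exclusion, because this assay may not predict performance in mice.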